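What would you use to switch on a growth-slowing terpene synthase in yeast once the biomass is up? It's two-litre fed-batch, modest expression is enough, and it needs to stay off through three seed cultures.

I'd use a beta-estradiol switch, with the Z3EV transcription factor and the synthase under its matching promoter. It has fairly low background, works in glucose and is tunable, and the inducer costs very little at two litres. Integrate both parts, because three seed cultures give plasmid loss and non-producers plenty of time to take over.

Titrate from about 1 to 100 nM in flasks and choose the lowest dose that gives a good titre, since strong activation can itself slow growth. Add it from an ethanol stock once you reach roughly half to two thirds of your final biomass. Recheck the dose in the fermenter, as dense cultures may need more. If you use a dodecane overlay to capture the terpene, titrate with that present too.

If you'd rather add no inducer, use the GAL1 promoter in a gal80 deletion, which switches on when the feed becomes glucose-limited. That is well established for terpenes, but the seeds must never run out of glucose. Tet-on with doxycycline is another reasonable choice if you already have the parts, though leak varies between versions. I'd skip CUP1, which is too leaky for this.

Before the first run, take the strain through a mock seed train, compare its uninduced growth with a synthase-free control, and confirm that several colonies from the last stage still produce on induction. If leak is slowing the seeds, try single-copy, full-length GAL1 with GAL80 intact, which is usually tighter than Z3EV, though you'll need to add galactose once the glucose is used up.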